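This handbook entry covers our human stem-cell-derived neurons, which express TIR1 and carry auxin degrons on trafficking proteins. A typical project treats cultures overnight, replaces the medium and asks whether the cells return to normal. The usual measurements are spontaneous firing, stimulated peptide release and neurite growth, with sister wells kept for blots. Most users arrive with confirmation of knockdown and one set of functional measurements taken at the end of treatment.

1. Establish when each function declines in continuous auxin. Cover roughly 1 to 24 hours, extending this if needed, and stagger additions so that cultures are equally mature when tested. This step matters most, because functions can outlast the protein by very different intervals. Repeat it if you change the stage of maturation.

2. Mark your intended pulse on that timeline. Any function with a later onset will probably look healthy at the medium change, so that result cannot show that the protein is dispensable.

3. Blot sister wells after washout for every pulse length. Protein may take days to return, especially after long exposures. For reversibility work, take the shortest pulse that gives the defect you care about.

4. Total the hours of low protein, including those in fresh medium. Cells remain depleted until the protein is replaced. Where the total exceeds a function's delay, that function may deteriorate after washout while another is improving.

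5. Run all assays at the medium change and 24 and 48 hours afterwards, alongside vehicle wells of the same age. Record each function as unaffected, recovering, persistently impaired or delayed in onset. Following only the early defects would miss the last category entirely.

6. Compare untreated tagged cells with and without TIR1. Degradation can occur without auxin, and a baseline deficit may flag a function that is vulnerable to prolonged partial loss, even if it reacts slowly to acute loss.

7. Report the protein level beside any lasting defect. Partial restoration may be enough for one function and too little for another, so persistence alone does not establish irreversible injury.

These precautions rest on a single motor protein in worms, and the timings must be measured for each line, dose and TIR1 variant. Late decline is less likely if your blots show a quick rebound or your assay directly reports the target's activity.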